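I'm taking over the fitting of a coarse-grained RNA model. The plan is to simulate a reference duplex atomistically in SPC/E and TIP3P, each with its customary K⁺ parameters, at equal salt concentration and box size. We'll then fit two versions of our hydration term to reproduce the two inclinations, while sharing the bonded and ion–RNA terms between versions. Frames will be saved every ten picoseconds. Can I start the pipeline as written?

My references differ in two respects, while the fit is allowed to respond in only one. An adjustable term will absorb whatever separates its targets, including effects that belong elsewhere, and a good fit won't reveal it.

The extra difference is potassium. At the same concentration, the version used with SPC/E puts more ions against the phosphates and into the major groove. That probably explains most of the added inclination, though I know the evidence doesn't span many sequences or force fields. With the ion–RNA term shared, I'd be building counterion binding into a hydration parameter, which could then mislead us under other ionic conditions.

I'll hold the fit until I know how much of the gap belongs to water. That means two more reference systems, each water carrying the other's ions, with box size and ion numbers unchanged. I'll replicate all four, drop two terminal pairs per end, and count K⁺ within the first and second shells, ending near 3.5 and 6.3 Å. If inclination and binding move with the ion set, the ion–RNA term needs two versions as well. The hydration term should answer only for the gap left after subtracting the average effect of the two ion swaps.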